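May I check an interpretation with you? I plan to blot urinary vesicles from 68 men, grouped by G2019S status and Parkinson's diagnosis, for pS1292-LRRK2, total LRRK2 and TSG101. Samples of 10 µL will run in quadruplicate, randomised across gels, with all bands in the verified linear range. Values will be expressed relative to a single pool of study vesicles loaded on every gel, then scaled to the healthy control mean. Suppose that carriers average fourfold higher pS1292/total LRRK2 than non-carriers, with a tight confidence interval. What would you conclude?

The readout is phospho-specific antibody binding at the LRRK2 band, divided by total LRRK2 antibody binding. Ser1292 is an autophosphorylation site, so the ratio tracks relative occupancy, set by kinase activity and dephosphorylation. Urine concentration and vesicle yield affect both signals and largely cancel. If G2019S had no effect on occupancy, carriers and non-carriers should give similar ratios even with different amounts of LRRK2.

One possible concern is that the chosen pool shapes the result. However, dividing by the pool applies the same factor to every sample on a gel, and scaling to healthy controls applies another common factor. A different pool would change the intermediate numbers but leave the fold difference intact. A poorly measured pool lane could shift one gel, but creating a fourfold effect would require large errors aligned with genotype. Randomised quadruplicates make that implausible.

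Another possibility is signal from something other than phosphorylated LRRK2. A cross-reacting protein would have to migrate near 280 kDa and be much more abundant in carriers. Background common to both groups would tend to shrink the difference, provided total LRRK2 is broadly similar. The substitution is also far from Ser1292 in the sequence, so it should not alter the phospho-epitope. Neither route is a likely source of a fourfold increase, whereas increased kinase activity is an established property of G2019S.

The supported conclusion is that male G2019S carriers have about fourfold higher relative Ser1292 phosphorylation of urinary vesicle LRRK2, consistent with increased kinase activity in vivo. That figure should be reported with its interval and broken down by diagnosis. It does not give the absolute fraction phosphorylated or a fourfold change in catalytic rate, and any link to Parkinson's itself requires comparing affected and unaffected men within each genotype.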